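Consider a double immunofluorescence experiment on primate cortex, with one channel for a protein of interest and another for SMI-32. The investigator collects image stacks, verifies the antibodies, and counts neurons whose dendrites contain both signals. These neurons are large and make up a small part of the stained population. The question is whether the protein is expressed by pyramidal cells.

Start with what produces a double-labeled cell. Let m be the fraction of SMI-32-positive neurons that are large multipolar cells, probably interneurons, and treat the rest as pyramidal. Let a and b be the fractions of these pyramidal and multipolar groups, respectively, that express the protein. The pyramidal share of double-labeled cells is then

(1 − m)a / [(1 − m)a + mb].

Intuition says this is near one because m is small. Yet when a is zero and mb is positive, it is zero, however rare the multipolar cells are. Overlap alone thus cannot justify even "putatively pyramidal." Antibody controls leave both terms intact, because both represent real labeling.

We need two observations that distinguish the terms. First, trace the dendrites to their somata. A pyramidal body with a dominant apical dendrite toward the pia supports the first term, whereas comparable radiating dendrites support the second. Next, stain the same area for the protein and neurogranin, preserving detection sensitivity. If a exceeds zero, overlap should recur. Conclude "pyramidal" only when both observations support it.

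Evidence for m is only qualitative, so no numerical correction can replace these checks.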